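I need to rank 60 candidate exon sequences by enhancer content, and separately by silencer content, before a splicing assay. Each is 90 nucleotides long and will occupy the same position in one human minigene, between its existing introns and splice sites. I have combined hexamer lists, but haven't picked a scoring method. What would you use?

Comparing motif content among exons often calls for a local baseline. In the genome, each candidate has its own surroundings, and a uniformly favourable region can flatter a pseudo-exon. That is why genomic candidates are better scored against their flanking introns.

For that distortion to arise, though, the surroundings have to differ. All 60 of your sequences will sit between the same introns. Flank coverage is a constant, so allowing for it couldn't reverse the order of any pair on either list.

Plain exonic coverage will do. Drop three nucleotides from each end, mark every position covered by a hexamer once, and divide by the remaining 84. Rank enhancers from high to low, and silencers from low to high.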